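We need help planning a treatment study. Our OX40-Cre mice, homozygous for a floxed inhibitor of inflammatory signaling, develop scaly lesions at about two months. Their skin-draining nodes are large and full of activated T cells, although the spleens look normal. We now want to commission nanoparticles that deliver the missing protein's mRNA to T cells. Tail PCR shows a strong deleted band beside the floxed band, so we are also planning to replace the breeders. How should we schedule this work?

The OX40-Cre knock-in deletes in healthy epidermis and follicles as well as in T cells, so your particles may be aimed at the wrong cell. Mutant keratinocytes can cause lesions and secondarily activate T cells. Large draining nodes with a normal spleen fit that explanation.

Settle the target before ordering anything. Measure deletion in sorted keratinocytes, because the published evidence is thin and alleles vary. Transplant mutant marrow, or Cre-positive marrow with wild-type alleles, into irradiated, congenically marked, Cre-negative recipients. In parallel, reconstitute mutants and controls with wild-type marrow. Confirm chimerism at eight to twelve weeks, then follow the lesions for several months.

If disease accompanies mutant marrow, confirm it by transferring large numbers of purified T cells, and test your particles in those recipients. If it stays with mutant hosts, consider epidermal delivery. Lesions that persist on a Rag-deficient background would show that T cells are not required.

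Keep the breeders for now. Tail epidermis should give a deleted band while dermis and cartilage supply the floxed one. Look for inherited deletion in sorted B cells and Cre-negative littermates, and transmit Cre maternally.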